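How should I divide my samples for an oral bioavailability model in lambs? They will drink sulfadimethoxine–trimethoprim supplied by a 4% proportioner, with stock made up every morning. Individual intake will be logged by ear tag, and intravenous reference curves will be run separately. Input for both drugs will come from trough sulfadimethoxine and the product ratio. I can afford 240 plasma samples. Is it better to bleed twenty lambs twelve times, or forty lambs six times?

Either design rests on an input that you are borrowing from a different compound. Compounds sharing a concentrate can be lost unequally before they reach the outlet. That error is shared by every animal on the line, so replication only narrows the interval around a wrong value.

Here, the water can carry nearly the intended sulfadimethoxine but only about 5% of the trimethoprim, probably owing to precipitation that needn't be visible. Your model would treat undelivered drug as unabsorbed drug and underestimate bioavailability. The result would even look plausible, since weaned lambs get very little oral trimethoprim into their blood anyway.

Before dividing the plasma budget, reserve enough to measure each drug in the water being drunk. Sample the stock and several troughs before every renewal and at roughly 1, 4, 8 and 12 hours. Give the model each drug's measured concentration times each lamb's intake, interval by interval. Run a short pilot this way first, and choose your animal numbers once trough assays show how much trimethoprim you can actually deliver.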